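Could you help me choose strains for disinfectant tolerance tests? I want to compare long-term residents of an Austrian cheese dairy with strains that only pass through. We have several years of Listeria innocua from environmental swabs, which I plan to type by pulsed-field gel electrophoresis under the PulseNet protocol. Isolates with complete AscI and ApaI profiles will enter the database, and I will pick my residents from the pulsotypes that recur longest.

Let every isolate with a good AscI pattern compete for selection. Some abundant Austrian dairy types recur for years yet give no usable ApaI pattern, so your entry rule could remove your best residents. My bet is that the trouble lies in the strains themselves. Tabulate failures by AscI type and run, then digest fresh, well-washed plugs with each enzyme beside a control that ApaI cuts. If they cut, use both profiles. If only the suspects fail ApaI again, my first try would be to mark them "ApaI non-typeable" and choose residents by AscI recurrence.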